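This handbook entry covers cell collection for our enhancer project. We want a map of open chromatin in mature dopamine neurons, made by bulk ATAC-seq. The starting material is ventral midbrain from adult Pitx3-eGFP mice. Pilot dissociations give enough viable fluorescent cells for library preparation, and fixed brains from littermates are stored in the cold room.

1. Cross in a Dat-Cre-driven red reporter and collect double-positive cells. GFP alone admits Dat-low neurons, about half of them non-dopaminergic, whose peaks cannot be removed later. Note that this omits Dat-low dopamine subtypes.
2. Score GFP, TH and Slc6a3 (Dat) in littermate sections, including the midline, where those neurons concentrate.
3. Score sorted aliquots cell by cell and compare them with the sections. Isolation can lift Dat-low cells from about a tenth of green cells to over half. Evidence for that size is limited, so rely on your own counts.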